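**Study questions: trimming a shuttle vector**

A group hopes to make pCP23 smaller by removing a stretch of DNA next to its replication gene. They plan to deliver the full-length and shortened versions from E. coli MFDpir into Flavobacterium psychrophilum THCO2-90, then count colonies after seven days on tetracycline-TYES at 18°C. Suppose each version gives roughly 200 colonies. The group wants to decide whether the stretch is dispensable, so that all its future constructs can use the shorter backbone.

**1. Would similar counts show that the shortened plasmid replicates?**

No. Under these conditions, recipients can produce hundreds of colonies by days 6–7 even after mating with a donor that has no plasmid. A backbone unable to replicate could therefore look as good as its parent.

**2. How should the comparison be set up?**

Give both versions the pZXL5 gentamicin marker in place of the tetQ coding sequence, preserving the expression signals, and verify them by sequencing. Mate each, along with a plasmid-free donor. Spread all three at one density on TYES with 10 µg/mL gentamicin and no diaminopimelic acid, and incubate for three to five days at 18°C. This selection largely prevents false positives, and real transconjugants take about three to four days.

**3. What result justifies adopting the smaller backbone?**

The plasmid-free plates should be empty, and the full-length vector should give colonies. The group should adopt the shortened version if it gives comparable numbers on gentamicin and can be extracted from those clones as an intact plasmid.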